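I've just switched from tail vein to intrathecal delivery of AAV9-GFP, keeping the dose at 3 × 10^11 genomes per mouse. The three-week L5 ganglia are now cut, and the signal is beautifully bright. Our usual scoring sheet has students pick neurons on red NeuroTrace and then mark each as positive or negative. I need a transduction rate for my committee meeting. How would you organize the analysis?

Your sheet needs two new columns, one for neurons found only by GFP and one for lesions. A dose that leaves ganglia healthy intravenously can injure them intrathecally. Some very bright neurons then lack NeuroTrace, so your students would never pick them.

Keep the blinded first count, restricted to neurons showing nuclei. Afterward, have the students display their selections over GFP, reimaging anything saturated, and mark additional nucleated cells of neuronal size and shape. Judge every cell against the same cutoff from untransduced ganglia stained in parallel.

For each mouse, divide original plus added positives by original neurons plus added positives, and multiply by 100. Show your committee the old calculation too, since the revision is logical but not validated and may change little.

For the lesion column, read coded neighboring H&E slides for extra mononuclear cells and for satellite cell nodules where neurons once sat. Never count those packed nuclei as neurons. If you find damage, present it with the rate and label your axis "percentage of surviving neurons."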